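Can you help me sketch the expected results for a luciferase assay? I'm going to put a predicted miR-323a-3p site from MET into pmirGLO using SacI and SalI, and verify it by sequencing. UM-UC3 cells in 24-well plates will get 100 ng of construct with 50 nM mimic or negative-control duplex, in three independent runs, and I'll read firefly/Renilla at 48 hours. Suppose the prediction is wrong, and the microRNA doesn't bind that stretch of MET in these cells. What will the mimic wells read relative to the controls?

Let's start with what makes the light. Firefly reports on the transcript carrying our MET insert, while Renilla comes from a separate transcript on the same plasmid. If the mimic slows growth or reduces delivery, both signals fall together and the ratio largely holds. That includes effects of repressing endogenous MET through some other site.

What could move the ratio without binding to our insert? Either strand of the mimic might recognise something elsewhere in the reporter transcripts, including a cloning junction. Pairing with firefly would lower the ratio, and pairing with Renilla would raise it. To imitate a convincing drop of roughly 30–50%, though, we would need an effective site and good loading of the matching strand. A stray short match usually does much less, particularly if the passenger strand is modified to limit loading.

The mimic could also change cell physiology enough to affect the PGK and SV40 promoters unequally. Our control duplex matches the general burden of 50 nM RNA, leaving only sequence-specific effects, and nothing here suggests a large one.

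So we sketch two bars of about equal height, with the control set to 1.0 and the mimic at about 1.0, allowing roughly 10–20% scatter between runs. Raw counts may be lower in the mimic wells without changing that reading. If we instead see a reproducible drop, a seed-mutant construct will tell us whether it depends on the predicted site.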